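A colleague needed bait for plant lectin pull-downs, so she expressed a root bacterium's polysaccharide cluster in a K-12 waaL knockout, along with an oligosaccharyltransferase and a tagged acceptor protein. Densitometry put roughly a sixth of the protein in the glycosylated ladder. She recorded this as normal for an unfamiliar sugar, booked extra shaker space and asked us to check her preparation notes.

Her measurement was the right first step, but more flasks would only repeat the poor conversion. Removing WaaL stops diversion into lipopolysaccharide while leaving K-12's broken O-antigen cluster, whose remaining genes can hinder conjugate production. She should try removing the five genes from wbbH to wbbL, provided her pathway borrows none of them. With plasmids and induction matched, she can then compare glycosylated fraction and purified sugar per litre against the parent. Mostly bare carrier can become mostly glycosylated, although this is untested for her glycan. High starting conversion would have justified keeping her strain.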